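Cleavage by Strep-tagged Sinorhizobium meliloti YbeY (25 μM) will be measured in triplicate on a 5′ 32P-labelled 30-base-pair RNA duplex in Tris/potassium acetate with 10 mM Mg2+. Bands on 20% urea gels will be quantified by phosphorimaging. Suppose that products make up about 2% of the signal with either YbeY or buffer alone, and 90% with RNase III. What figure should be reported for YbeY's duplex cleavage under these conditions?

A denaturing urea gel separates the intact end-labelled strand from shorter labelled fragments, and phosphorimaging gives the fraction of signal in each. Labelled RNA normally contains a little breakdown product, so only signal above the buffer control can be credited to an enzyme. The 90% conversion by RNase III confirms that the duplex is cleavable and that its products are readily detected.

YbeY gives 2% against a background of 2%, so we will report no detectable duplex cleavage, or approximately 0% net, at 25 μM enzyme under these conditions. We will show the raw values alongside, using the scatter among the triplicates to set an upper limit on any undetected cleavage.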